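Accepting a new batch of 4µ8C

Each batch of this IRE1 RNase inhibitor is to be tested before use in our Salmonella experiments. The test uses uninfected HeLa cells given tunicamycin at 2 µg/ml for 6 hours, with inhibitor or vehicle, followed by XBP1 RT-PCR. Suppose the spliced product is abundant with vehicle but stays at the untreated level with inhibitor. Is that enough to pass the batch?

1. Use the splicing result as it stands. Flat splicing can conceal IRE1 signalling in Salmonella-infected epithelial cells, which varies between labs and needs checking during infections. These cells are uninfected, and the test concerns only RNase inhibition.
2. Confirm that tunicamycin raised splicing in the vehicle wells, because this shows there was a response to block.
3. Confirm that unspliced XBP1 amplified from the inhibitor wells, because failed PCR would also remove the spliced band.
4. If both checks hold, the inhibitor has done its job. Pass the batch without further assays.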